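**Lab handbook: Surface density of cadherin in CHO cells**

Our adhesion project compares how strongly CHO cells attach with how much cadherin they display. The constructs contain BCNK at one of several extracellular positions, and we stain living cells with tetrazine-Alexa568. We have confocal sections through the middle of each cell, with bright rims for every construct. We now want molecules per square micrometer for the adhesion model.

Count cadherin against a brightness-calibrated reference, and measure the labeled fraction for every construct. Solution kinetics overpredict labeling on living cells. Even a bright rim may represent only a fifth of the protein, making density about fivefold too low.

1. **Add a cytoplasmic eGFP fusion.** This supplies the essential count that does not depend on the reaction.
2. **Stain pre-chilled cells with about 1.5 µM dye for 5 minutes on ice.** Cold limits uptake, and this period covers the initial 1-2 minute burst.
3. **Do not chase saturation.** Later labeling is over ten times slower, so an apparent plateau does not mean completion. Warming adds little, and extra dye brings less than proportional gains. Test cell tolerance before exceeding 1.6 µM.
4. **React a dye aliquot with 500-fold excess BCNK for 30 minutes.** Unreacted tetrazine would quench your standard.
5. **Calibrate that aliquot and eGFP in solution by fluorescence correlation spectroscopy.** Use your imaging settings, because brightness, B = count rate / particle number, depends on them.
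6. **Image 15-40 cells in photon-counting mode.** Stay below detector saturation to keep counts linear, and use one membrane mask so that both channels describe the same area.
7. **Calculate N = mean counts / (pixel dwell time × B).** Divide the eGFP value by 0.8, because some molecules are dark.
8. **Report efficiency and density using that corrected value.** Efficiency is N(dye)/N(eGFP). Equatorial density is N(eGFP)/(πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.
9. **Run controls to expose counting errors.** Cells without BCNK should barely stain, and efficiency should not track expression. If a 1:1 fluorescent ligand exists, saturating the unmodified protein should give 100% occupancy after correction for unlabeled ligand.
10. **Remeasure when the site, ligand state, dye or cells change.** The one-fifth estimate has a narrow basis and other labs' findings are mixed, so check whether it holds in CHO cells.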